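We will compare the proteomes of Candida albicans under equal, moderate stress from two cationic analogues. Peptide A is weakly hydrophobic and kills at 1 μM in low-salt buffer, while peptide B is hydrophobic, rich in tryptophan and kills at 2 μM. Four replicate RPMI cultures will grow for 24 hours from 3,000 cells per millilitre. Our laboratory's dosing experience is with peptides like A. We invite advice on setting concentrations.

Review. The applicants' experience covers only one of the two types that they will use. Expectations formed on one type silently assume its properties, and so understate how different another can be. In bacterial genetics, replication speeds from other species can make a slow grower's single insert look duplicated, probably because it holds more partly copied chromosomes than predicted.

Here, an allowance suited to A would probably exaggerate B's loss of activity in salt. B would be overdosed, and the proteins of dying cells could be reported as a distinct mode of action.

The analogues need separate corrections. A peptide like A can need about thirty times its buffer killing concentration to inhibit in RPMI, whereas one like B can inhibit dilute cultures at that concentration unchanged. The ranking may reverse, and B's sublethal dose may be below 2 μM. Since the evidence is narrow, I request an XTT titration of each, twofold from 0.4 to 100 μM, under the final culture conditions. Start at a quarter to a half of each peptide's 90% inhibitory concentration, then adjust to similar growth with mostly intact membranes.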